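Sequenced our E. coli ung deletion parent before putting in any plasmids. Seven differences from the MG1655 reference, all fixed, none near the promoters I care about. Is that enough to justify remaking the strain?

No, keep the strain. Seven fixed differences is unremarkable, since laboratory MG1655 stocks commonly differ from the reference at several positions, and strain construction can add a few more.

Check that the ung deletion is correct and that none of the variants disrupts your regulator, its pathway or a replication or repair gene such as dnaQ, mutS or mutL. Look at rpoS too, since its loss alters expression widely. Only a damaging change of that kind would make me rebuild.

Otherwise, use this sequence as your baseline and exclude those seven variants from later calls. Because ung mutants accumulate C to T changes somewhat faster, freeze several vials now and start each transformation from that stock.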